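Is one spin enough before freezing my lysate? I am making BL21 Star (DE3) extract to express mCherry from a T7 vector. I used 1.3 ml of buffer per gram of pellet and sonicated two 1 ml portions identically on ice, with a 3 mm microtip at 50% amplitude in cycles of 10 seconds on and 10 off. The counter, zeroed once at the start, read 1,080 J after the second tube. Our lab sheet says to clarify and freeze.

Most people would spin once and freeze with this strain, and for your tubes that is correct.

The time to depart from that routine is after excessive sonication. At around 1,070 J/ml on a setup like yours, extract loses activity, even with T7 templates. It then benefits from run-off, which means warming the clarified supernatant to 37°C for an hour and centrifuging it again. Freezing such a batch immediately would give up recoverable yield.

Your counter, however, accumulated energy across both tubes. The dose is therefore 1,080 J divided by 2 ml, which is 540 J/ml. That is the optimum for the portion size, cell density, tip and pulse settings you describe. At that dose, BL21 Star extract does well without run-off, and there is no reason to add it.

You can finish as follows.

1. Keep both lysates on ice and add DTT to a final concentration of 3 mM.
2. Centrifuge them at 4°C for 10 minutes at 12,000 × g.
3. Move the supernatants into a chilled tube, leaving the pellets behind.
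4. Divide the extract into single-use aliquots, flash-freeze them, and store them at −80°C.
5. When you are ready to use the batch, set up three mCherry reactions at 30°C for 20 hours and measure the soluble yield as your baseline.

Write the energy per milliliter in your notebook, since someone could later mistake the total for the amount given to each tube. If you move to another probe or a larger portion, you will need to find the optimum again, because these figures belong to this particular arrangement. For today's preparation, follow your lab sheet as written.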